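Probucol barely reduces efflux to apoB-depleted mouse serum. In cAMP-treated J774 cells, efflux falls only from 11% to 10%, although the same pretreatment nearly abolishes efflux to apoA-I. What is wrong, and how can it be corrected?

Most likely nothing is wrong with the assay. With ordinary mouse serum and a four-hour J774 assay, expect ABCA1 to contribute only about one percentage point, or roughly a tenth of the total, so a fall from 11% to 10% fits. Nearly abolishing efflux to apoA-I shows that probucol is inhibiting ABCA1. ApoB-depleted mouse serum is dominated by mature HDL, which accepts cholesterol through aqueous diffusion, SR-BI and ABCG1, and those routes largely persist after probucol.

The share may differ in your mice, especially if their HDL is substantially altered. The quickest check is to run serum and apoA-I with and without cAMP, each with probucol or vehicle, including matched no-acceptor blanks. If cAMP adds only about one point to serum efflux and probucol removes it, the two methods agree and there is nothing to correct. Human apoB-depleted serum is a useful comparison because it usually has a larger ABCA1 component, but don't expect mouse serum to match it.

If cAMP adds considerably more than probucol removes, inhibition may be incomplete in serum, or cAMP may be increasing another pathway. Use a typical pretreatment of 10 to 20 µM probucol for two hours, check that it hasn't precipitated, and compare two-hour and four-hour efflux. Stronger inhibition at the earlier time would suggest that the block is wearing off. I wouldn't raise the dose, given its poor solubility. ABCA1 knockdown or knockout macrophages would settle any remaining disagreement.

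To improve your chance of resolving the ABCA1 component, use four to six replicates, since triplicates with SDs of 0.5 points leave a standard error of about 0.4 on the difference. Keep negative differences when averaging. Titrate the serum at about 0.5, 1 and 2.8%, as lower concentrations may reduce the HDL background relative to the ABCA1 signal. You can also spike the serum with 10 to 20 µg/mL apoA-I. If probucol-sensitive efflux rises, the serum was probably short of lipid-poor acceptor. Use aliquots thawed only once and kept on ice, since warming lets LCAT consume pre-beta HDL.

If the difference stays small, report total and probucol-sensitive efflux separately, with apoA-I as the positive control. For questions about the cells' own ABCA1 activity, use apoA-I as the acceptor.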